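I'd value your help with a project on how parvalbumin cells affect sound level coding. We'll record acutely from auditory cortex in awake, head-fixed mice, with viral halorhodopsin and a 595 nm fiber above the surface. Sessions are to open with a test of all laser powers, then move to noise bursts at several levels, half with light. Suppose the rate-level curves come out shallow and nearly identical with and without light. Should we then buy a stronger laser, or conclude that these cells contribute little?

I would do neither, because that result would leave the question open. Strong halorhodopsin silencing of interneurons can abolish sound responses in this cortex and leave it persistently bursty. Your opening test might therefore flatten both curves. One lab has described the problem without quantifying it, and others' results are mixed, so find out whether it occurs on your rig.

Use mice that have had no light, and begin by saving spontaneous activity and a rate-level curve. Then give short pulses without sound, starting dim, and settle on the lowest intensity that visibly lifts spontaneous firing. As little as 1–3 mW/mm² at the surface can suffice. Aim for a rise of 25–100%, which is workable though not proven safe.

Check unlit firing, burstiness and noise responses against the saved baseline after calibration and when you finish. If they shift and stay shifted, drop the later data and try less light in another unexposed mouse.

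Gentle suppression can also miss a real effect. If the curves still overlap and the baseline holds, raise the power one step at a time, repeating the check at each step.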